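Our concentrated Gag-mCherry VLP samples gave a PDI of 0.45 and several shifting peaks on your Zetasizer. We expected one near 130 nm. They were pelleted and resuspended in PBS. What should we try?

The likeliest cause is aggregation from pelleting, since a few clumps can dominate the scattering and make the fitted peaks wander. Spin an aliquot at 2,000 to 5,000 g for 5 minutes, then measure the supernatant at 1:10 and 1:100 in filtered PBS, three runs each at 25 °C.

- If spinning gives a stable peak near 130 to 160 nm and a PDI around 0.2 or lower, it was clumps. Next time, let the pellet soften in PBS overnight at 4 °C and pipette gently without vortexing.
- If size keeps changing with dilution, the sample was probably too concentrated. Use the range where it levels off.
- If it stays broad, suspect serum proteins and cell vesicles. Clarify the harvest, filter at 0.45 µm and use a 20% sucrose cushion, followed by size exclusion if needed.

mCherry is a less likely culprit, although it can be weakly excited by a 633 nm laser. A low correlation intercept in a well diluted sample would be the clue, and a fluorescence filter can help.

If clumping persists, avoid pelleting by banding the particles on iodixanol, then exchange into PBS before measuring. Fluorescence NTA or electron microscopy will size a mixed sample better than DLS. Keep some unspun material to compare mCherry signal, so you know the spin hasn't removed most of your VLPs.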